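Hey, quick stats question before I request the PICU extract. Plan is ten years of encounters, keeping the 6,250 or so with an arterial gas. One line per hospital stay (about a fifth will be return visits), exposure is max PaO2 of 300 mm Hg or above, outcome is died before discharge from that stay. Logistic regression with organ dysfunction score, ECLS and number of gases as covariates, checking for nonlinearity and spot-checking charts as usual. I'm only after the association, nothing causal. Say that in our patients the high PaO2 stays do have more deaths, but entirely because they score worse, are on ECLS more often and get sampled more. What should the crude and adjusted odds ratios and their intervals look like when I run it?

Sicker children are concentrated in the high PaO2 group, so the crude comparison will pick up their mortality. Your covariates are exactly the things responsible, so modelling them properly should remove the excess.

I did wonder about counting return visits as independent, but most children contribute one stay, each stay has its own exposure and outcome, and a child can die only once. With a fifth being returns, any remaining correlation should barely change the standard errors and won't create an association. Clustering them by patient is easy if you have the ID.

Precision depends mainly on the number of deaths. For a rough illustration, 5% mortality gives about 310 deaths, and with a quarter of stays exposed, a crude odds ratio of 3 would have a 95% interval of about 2.4–3.8. Its actual size depends on how much sicker that group is.

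Expect a crude odds ratio clearly above 1 with an interval excluding 1, and an adjusted one near 1 with an interval spanning it, roughly 0.75–1.35 on those numbers.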